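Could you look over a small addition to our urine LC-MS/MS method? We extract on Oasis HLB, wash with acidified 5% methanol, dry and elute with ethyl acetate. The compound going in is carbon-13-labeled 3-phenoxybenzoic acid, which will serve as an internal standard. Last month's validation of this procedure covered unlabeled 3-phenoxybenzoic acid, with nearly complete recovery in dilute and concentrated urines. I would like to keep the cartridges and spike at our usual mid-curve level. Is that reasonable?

It is. A chemically new acid or phenol would call for a sorbent comparison, because some are almost entirely lost on HLB with that wash and eluent even when the rest of the panel recovers. Your addition is an isotopic version of a compound whose recovery you have already measured under identical conditions. Carbon-13 substitution has no meaningful effect on extraction, so that result carries over.

Set up the labeled transition and confirm that it coelutes with the native peak. Inject the labeled material alone to look for unlabeled impurity, then inject your highest native calibrator alone to look for signal in the labeled channel.

Add the same mid-curve amount to every calibrator, control and sample before extraction. Check that it gives a precise peak in concentrated urine, where suppression tends to be greatest. Build the calibration from native-to-labeled area ratios, and run your usual low and high controls to document the change. If they meet your criteria, carry on with the same cartridges.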